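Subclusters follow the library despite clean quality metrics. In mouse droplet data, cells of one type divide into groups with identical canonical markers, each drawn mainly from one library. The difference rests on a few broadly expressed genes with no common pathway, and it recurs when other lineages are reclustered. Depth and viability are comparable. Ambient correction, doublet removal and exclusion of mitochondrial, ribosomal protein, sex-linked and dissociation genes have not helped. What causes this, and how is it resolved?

The likeliest cause is a library artifact in a few genes that standard exclusions miss. In mouse data, look for Cmss1, Cdk8, Gm42418 and Malat1, along with AY036118, Gm26917, Lars2 and Camk1d. Several of these collect reads from ribosomal RNA carryover. That may also explain the ordinary-looking coding genes Cmss1 and Cdk8, though the cause is less certain. Their share varies by preparation, and they escape ambient correction, ribosomal protein filters and routine quality metrics. Once a single lineage is isolated, little other variation remains, so a few such genes can dominate a principal component.

Genetic background comes next, particularly with mixed strains or engineered alleles carrying flanking donor DNA. It tends to produce nearly on or off differences, often in neighboring genes or pseudogenes. Third is the animals' state at collection, seen in clock genes such as Dbp and Nr1d1 or glucocorticoid targets such as Fkbp5 and Tsc22d3. Finally, libraries processed with different references or intron settings can split this way, which the run summaries will reveal in a minute.

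To distinguish these, compare libraries within each major cell type and list the genes that move in the same direction in most of them, starting with a twofold cutoff. Their names and chromosomal positions often settle it. If not, inspect the reads in IGV. Narrow pileups over repeats indicate misassigned reads, while library-specific SNPs indicate genotype.

For artifact genes, remove them from the variable features and distrust them in differential expression. If they are rRNA-derived and abundant enough to distort other values, remove them from the count matrix and renormalize. For genetic or physiological differences, exclude the genes from the variable features but keep their counts. For mismatched processing, recount all libraries identically. Then repeat variable gene selection, PCA and clustering, using the same exclusion list for every lineage. The libraries should mix while known subtypes stay distinct.

If separation persists, run Harmony on library within the lineage, and use unintegrated counts for differential expression. Where each condition has only one library, either fix can also hide a real systemic response, so report the excluded genes and test any interesting ones in independent animals.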